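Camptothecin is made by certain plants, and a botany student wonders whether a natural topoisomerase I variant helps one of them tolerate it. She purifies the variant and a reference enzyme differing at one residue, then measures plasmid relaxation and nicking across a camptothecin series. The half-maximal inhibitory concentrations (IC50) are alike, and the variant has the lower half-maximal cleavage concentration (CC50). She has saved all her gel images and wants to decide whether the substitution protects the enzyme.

Question 1. The usual approach compares IC50 and CC50, overlooking how much DNA is broken. Why does that matter?

Answer. CC50 refers to each enzyme's own maximum, and catalysis can be inhibited with little trapping. A variant with collapsed cleavage could give exactly her results, so its status is undetermined.

Question 2. What should she calculate?

Answer. Using saturating titrations with matched enzyme, DNA and drug-free activity, she should express nicked plasmid as a percentage of input. She should fit cleavage = baseline + A × c^h / (CC50^h + c^h), where c is concentration, h is the Hill slope, and the baseline is each enzyme's drug-free nicking. The key result is the ratio of net maxima, A(variant)/A(reference), with replicate uncertainty.

Question 3. How should she interpret it?

Answer. Preserved height and potency mean sensitivity. A markedly lower height supports resistance and makes the low CC50 untrustworthy, while a modest loss is a partial response. There is no validated cutoff, and the evidence comes from a few bacterial enzymes, so she should check otherwise identical cells expressing each protein.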